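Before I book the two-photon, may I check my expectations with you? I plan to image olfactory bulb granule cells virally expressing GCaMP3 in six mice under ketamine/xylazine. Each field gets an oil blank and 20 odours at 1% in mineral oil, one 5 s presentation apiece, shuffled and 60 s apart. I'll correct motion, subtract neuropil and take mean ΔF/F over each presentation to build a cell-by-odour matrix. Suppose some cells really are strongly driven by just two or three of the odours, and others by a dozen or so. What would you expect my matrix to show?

I'd expect the difference to show clearly, with some rows having two or three bright entries and others about a dozen, against a near-zero oil blank. My one hesitation is the single presentation, since a spontaneous burst could pass for a response. But granule cells are fairly quiet under ketamine/xylazine, and strong responses averaged over five seconds should stand well above noise. A stray event might add an odour here or there, but it would hardly turn three into twelve. Shuffling and 60 s gaps limit carryover, and neuropil subtraction limits borrowed signal. GCaMP3 will miss some weak responses, but you're asking about strong ones, so I'd book it.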